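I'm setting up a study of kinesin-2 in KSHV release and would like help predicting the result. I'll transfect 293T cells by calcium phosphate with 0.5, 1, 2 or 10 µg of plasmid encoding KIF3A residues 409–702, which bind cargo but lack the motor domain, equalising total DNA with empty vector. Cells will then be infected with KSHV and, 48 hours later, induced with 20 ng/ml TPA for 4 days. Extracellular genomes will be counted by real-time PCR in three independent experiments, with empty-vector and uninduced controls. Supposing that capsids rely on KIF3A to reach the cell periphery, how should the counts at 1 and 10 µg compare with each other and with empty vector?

The fragment should act as a dominant negative, occupying cargo and partner subunits without moving them. More plasmid means more competition with endogenous KIF3A, so extracellular genomes should fall with dose.

Could the fragment simply make the cells sick? To account for the fall, it would have to kill or disable a large share of them. That is unlikely, since 293T cells generally tolerate heavy overexpression, and kinesin-2 carries a limited set of cargoes while dynein and kinesin-1 keep working. The main stresses, which are calcium phosphate, total DNA and TPA, are shared with the empty-vector control. Any mild toxicity would also deepen the fall at 10 µg, leaving the predicted order intact.

The dominant-negative expectation therefore holds. Counts should be highest with induced empty vector, lower at 1 µg and clearly lowest at 10 µg. The drop need not be proportional to dose, and even 10 µg should remain above the uninduced background, because untransfected and weakly expressing cells will still release virus.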